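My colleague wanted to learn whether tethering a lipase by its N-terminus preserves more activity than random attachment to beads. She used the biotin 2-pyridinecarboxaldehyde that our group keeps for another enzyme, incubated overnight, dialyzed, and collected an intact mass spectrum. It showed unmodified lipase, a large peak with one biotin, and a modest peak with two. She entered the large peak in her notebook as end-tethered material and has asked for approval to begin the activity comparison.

Screen several reagents on this lipase before comparing activities. Success with another enzyme predicts neither selectivity nor stability here. The second biotin survived dialysis, so molecules carrying just one may also be tethered elsewhere, possibly having lost their terminal label. Try different 2-pyridinecarboxaldehydes alongside a triazolecarbaldehyde, and compare spectra before and after dialysis. Where extra labels persist, drop the reagent or locate the single label by digestion and tandem mass spectrometry, searching beyond lysines because these adducts are poorly characterized. Choose by the single terminal biotin remaining after dialysis for the assay's duration at its temperature.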